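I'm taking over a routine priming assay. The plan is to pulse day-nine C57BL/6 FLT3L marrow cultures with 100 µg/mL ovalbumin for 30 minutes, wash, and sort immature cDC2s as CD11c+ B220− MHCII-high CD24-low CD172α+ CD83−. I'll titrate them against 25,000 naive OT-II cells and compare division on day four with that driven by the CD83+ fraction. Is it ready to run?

The doses look fine, but only a staining pattern says that these cells are immature cDC2s. A pattern that is distinctive in one setting can be shared in another. I'm reminded of hormone-treated chickpeas, whose uninfected root swellings can turn the pink that normally signals symbiotic bacteria, and so get counted as infected.

What else looks like an immature cDC2? In these cultures, DC precursors do. They pass the whole gate and lack CD83, so my last step would concentrate them. Since they prime poorly despite capturing lots of antigen, I'd blame immaturity for their weakness.

So it isn't ready. The precursors are CD115+ CX3CR1+ and can be half the parent gate. I'll add both antibodies with fluorescence-minus-one controls, and keep everything cold to preserve CD115. I'll take double negatives first and only then split by CD83, saving double positives as a comparator. Both cDC2 fractions should then prime OT-II cells strongly.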